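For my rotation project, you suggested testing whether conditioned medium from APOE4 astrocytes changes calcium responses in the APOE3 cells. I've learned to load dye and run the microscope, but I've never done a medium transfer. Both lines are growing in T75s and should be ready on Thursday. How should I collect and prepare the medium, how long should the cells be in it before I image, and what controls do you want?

I'd condition the medium for 48 hours, then give it to the APOE3 cells for 24 hours. Keep recipients in 10% FBS throughout, including imaging. In immortalized lines, removing serum can raise APOE3 ATP peaks to APOE4 levels within minutes, which could hide your effect.

On Thursday, with both flasks at a similar 70 to 80% confluence, rinse twice with warm PBS and add 10 mL of serum-free medium each, since serum brings its own lipoproteins. Use your usual base with N2 if they need support, and incubate a cell-free flask of it alongside. You'll also need APOE3 recipients, so split a spare flask onto coverslips. If you only have one, passage it on Thursday and start conditioning once both lines are matched again.

Collect the medium, spin at 300 g for 5 minutes, then spin the supernatant at 2,000 g for 10 minutes. Pass it through a low protein binding 0.22 µm filter. Count the donor cells so you can adjust for differences in number. Use it within a day or two from the fridge, or freeze single-use aliquots at minus 80°C, treating all groups alike. Freezing also makes the weekend easier.

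Mix it 1:1 with fresh medium containing 20% FBS from one lot, giving 10% final, warm it, and apply it to recipients at about 60 to 70% confluence. The next day, load the dye, then wash, rest for 20 to 30 minutes and image in saline with 10% FBS, subtracting background. Make the ATP fresh in that solution. Use a dose near half maximum so you can see a change in either direction, and measure baseline, peak and the fraction responding.

Your key control is APOE3 cells given APOE3 conditioned medium. Also include APOE3 cells in the cell-free medium, and APOE4 cells in their own medium to confirm that the genotype difference survives these conditions. The serum effect may not hold in every line, so first compare untreated cells of both genotypes with and without it. Aim for three coverslips per group, coded and imaged in mixed order, and repeat with three independent medium batches, which are your replicates.

If nothing changes, try 48 to 72 hours of exposure or a higher proportion of conditioned medium, keeping FBS at 10%. Save an aliquot of each batch for an APOE ELISA, which will help you interpret either result.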